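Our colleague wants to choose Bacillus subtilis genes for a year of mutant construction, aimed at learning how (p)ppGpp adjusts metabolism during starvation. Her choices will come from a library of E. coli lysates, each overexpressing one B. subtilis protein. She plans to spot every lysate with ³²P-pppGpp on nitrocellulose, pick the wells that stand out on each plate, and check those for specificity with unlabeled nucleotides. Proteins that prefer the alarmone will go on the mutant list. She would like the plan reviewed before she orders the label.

The change that matters most is to apply GTP competition to the entire library. A real target can sit just under the cutoff in a plain screen and be among the strongest hits when GTP is present. Her specificity test would never see that protein, and its gene would never reach the mutant list.

She should proceed as follows.

1. Reserve enough of each lysate for two complete passes.
2. Use about 0.2 nM ³²P-pppGpp in both, adding 100 µM unlabeled GTP to one. That amount works, though it is not an established optimum.
3. For each plate and condition, calculate Z = (well's fraction bound − plate mean)/plate standard deviation.
4. Advance every well above 2.5 in either pass. Demanding both would throw away what each finds alone.
5. Regard hits that persist or appear with GTP as candidate selective binders. Expect many others to vanish, and note that these may also bind GTP.
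6. Measure binding curves with purified protein before committing to mutants. Resisting 100 µM GTP does not demonstrate selectivity at the millimolar levels in cells.

The gain is known for only one target, Bacillus anthracis PurR in E. coli lysates, so she cannot count on any particular number of extra genes. GTP probably lowers the background by displacing probe from proteins that bind both nucleotides, but variation between runs could also lift a borderline well.

If she wants to drop the second pass, she should first dilute a known selective binder in empty-vector lysate to span the cutoff. She should assay the dilutions beside a typical plate in three paired runs, with and without GTP, scoring against library wells only and including a GTPase to confirm competition. A lift beyond the scatter between runs means keeping both passes. Otherwise she can screen plain and retest near-cutoff wells both ways.

I recommend ordering label for two passes and choosing genes from the confirmed hits of either.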